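Is the strongest sample always the most revealing? A greasy antibacterial peptide, placed in a well in agar, can clear the surrounding bacteria at a small dose and leave them growing at a large one. Nobody knows why, but a screen using only generous doses would miss it.

Structural biologists meet a better understood problem. When folded protein molecules gather into clumps, their rigid parts disappear from a nuclear magnetic resonance spectrum, and a sound preparation seems unfolded. The mechanisms needn't be the same, but in each case a high concentration conceals a real property.

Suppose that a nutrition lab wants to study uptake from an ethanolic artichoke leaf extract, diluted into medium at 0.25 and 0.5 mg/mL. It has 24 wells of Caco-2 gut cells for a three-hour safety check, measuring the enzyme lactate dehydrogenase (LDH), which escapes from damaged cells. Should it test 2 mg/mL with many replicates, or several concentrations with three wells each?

The extract, like the peptide, contains material ill at ease in water, and an absence of leakage could mislead just as an absent clear zone or missing spectral peak does. Replication would only make that false reassurance more precise.

Choose the several concentrations. An ethanolic extract can spare membranes at the top dose while damaging them at a quarter or an eighth of it, probably because its harmful ingredients drop out of solution when concentrated. Use five twofold steps from 0.5 to about 0.03 mg/mL, plus solvent-only and fully lysed controls. Check solubility separately, by reading absorbance before and after a brief spin without cells. Keep only doses below the first that exceeds 10% release.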